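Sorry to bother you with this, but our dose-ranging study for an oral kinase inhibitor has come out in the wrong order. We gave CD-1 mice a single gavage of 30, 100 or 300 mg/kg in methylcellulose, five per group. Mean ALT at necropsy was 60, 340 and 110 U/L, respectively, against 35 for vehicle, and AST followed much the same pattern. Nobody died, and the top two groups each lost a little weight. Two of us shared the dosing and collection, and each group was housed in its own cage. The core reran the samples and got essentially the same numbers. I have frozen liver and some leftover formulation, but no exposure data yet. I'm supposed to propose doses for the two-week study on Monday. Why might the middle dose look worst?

My best bet is that the 100 and 300 mg/kg groups were swapped somewhere, or the top suspension settled and underdosed. Assay the leftover formulations for concentration and homogeneity, and check labels and who dosed and bled each cage. Solubility-limited absorption is also plausible, though it usually gives a plateau.

Look at individual ALTs today, since one mouse could drive that mean. Request blinded histology and drug levels on the frozen liver. Damage in the top group suggests swapped serum, while higher drug levels at 100 point to dosing or absorption.

On Monday, provisionally propose 10, 30 and 100 mg/kg, treating 100 as potentially hepatotoxic, with an early ALT check. Make that conditional on a short repeat with plasma exposure, continuously stirred fresh suspensions, and groups balanced across cages and operators.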